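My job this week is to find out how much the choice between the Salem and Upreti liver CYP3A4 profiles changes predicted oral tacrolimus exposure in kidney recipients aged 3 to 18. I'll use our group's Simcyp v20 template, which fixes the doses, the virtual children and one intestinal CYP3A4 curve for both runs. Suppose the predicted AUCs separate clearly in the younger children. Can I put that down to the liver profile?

I'd worry if each profile brought its default gut. Salem's matures, while Upreti's stays at the adult level, a pairing that overpredicts oral tacrolimus AUC about twofold in these children. Upreti in both organs removes most of that bias, leaving peaks high and troughs somewhat low, though results differ between labs and I'd check both gut settings against our data. But this template already holds one gut curve across the runs. Only the liver changes, so I'll run the comparison as planned and assign the difference to the liver profile.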